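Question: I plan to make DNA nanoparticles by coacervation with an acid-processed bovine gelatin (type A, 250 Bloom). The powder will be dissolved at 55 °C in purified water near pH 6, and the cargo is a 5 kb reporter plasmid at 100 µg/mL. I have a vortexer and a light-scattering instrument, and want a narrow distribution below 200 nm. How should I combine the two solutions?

Best answer: Your polymer will be hot when it finishes dissolving, and unless you decide otherwise, that becomes your assembly temperature. Chains whose shape depends on temperature may pack poorly in the very state that makes them easy to dissolve.

Gelatin loses its helical structure above roughly 40 °C, and compact packing with DNA may need those helices, although that is unproven. With porcine type A gelatin at 100:1 by weight, mixing at 55 °C gives particles over twice as large, and much less uniform, than mixing at 37 °C or room temperature. I would suspect the same of yours, in which case you could reject a usable gelatin as too coarse.

So dissolve it hot, but bring both solutions to 37 °C before they meet. Add the DNA to an equal volume of gelatin and vortex at full speed for one minute. Since your material is bovine, compare diameter and polydispersity after mixing at 23, 37 and 55 °C, then screen ratios from 20:1 to 100:1 at the best temperature. If the particles must survive culture medium, try bringing the heat back once they have formed, as four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C.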